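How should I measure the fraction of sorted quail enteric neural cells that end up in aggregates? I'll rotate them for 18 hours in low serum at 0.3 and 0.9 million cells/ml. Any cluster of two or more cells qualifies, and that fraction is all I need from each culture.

Best answer: You are varying concentration in a system where clusters share a finite stock, which can change how finely the stock gets divided. These cells do make smaller, more numerous aggregates above about 0.5 million cells/ml, possibly because many clusters start together and then fuse poorly.

That misleads people who infer something from aggregate size or number. Your answer needs neither: a cell is incorporated whether it sits in a small cluster or a large one.

Use ordinary subtraction, since proliferation is negligible. Count the input after recovery from sorting. At 18 hours, mix gently, count single cells in a haemocytometer, including dead ones, and calculate one minus singles divided by input. Do the same at both densities.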